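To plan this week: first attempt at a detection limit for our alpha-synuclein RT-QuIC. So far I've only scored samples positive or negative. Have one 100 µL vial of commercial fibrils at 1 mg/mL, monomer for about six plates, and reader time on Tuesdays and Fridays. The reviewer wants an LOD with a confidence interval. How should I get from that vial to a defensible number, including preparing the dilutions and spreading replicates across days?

I'd estimate the seed mass giving 95% detection, using one range-finding plate, four measurement plates and one confirmation. That takes three weeks, so this week covers the first two runs.

1. Thaw at room temperature, mix, sonicate once if the supplier recommends it, and freeze undiluted in 5 µL single-use aliquots at −80 °C. Reserve one monomer batch.
2. Fix your fluorescence threshold, cutoff time and positivity rule beforehand.
3. On Tuesday, test tenfold steps from 1 ng to 1 ag per well, with eight replicates and 16 blanks. For 2 µL additions, the top dilution is 1:2,000. Use low-binding tubes, fresh tips and pooled negative sample matrix, since CSF, for example, can either speed or inhibit seeding.
4. From Friday, run four plates with seven threefold steps spanning the transition, ten wells each, plus 16 blanks. Dilute a fresh aliquot each day to capture preparation error. Don't freeze dilutions for reuse, as weak ones in water can seed faster after one freeze and thaw, which could flatter the LOD.
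5. Fit a probit or logistic curve against log mass, and report LOD95 with its 95% confidence interval, allowing for run effects. Include the blank positive rate.
6. Confirm with at least 20 replicates at that level, expecting about 19 positives.

If the fit is unstable, report the lowest level achieving 95% detection with its exact binomial interval. State the result as monomer-equivalent mass of that lot, with the diluent and freezing history, and whether it applies per well or per sample.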